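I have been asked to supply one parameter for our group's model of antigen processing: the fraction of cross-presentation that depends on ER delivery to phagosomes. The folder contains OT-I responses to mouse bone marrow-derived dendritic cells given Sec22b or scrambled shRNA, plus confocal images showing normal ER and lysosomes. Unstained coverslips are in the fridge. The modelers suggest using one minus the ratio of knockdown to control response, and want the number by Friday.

That formula credits ER delivery with everything the hairpin does. But Sec22b shRNA can almost erase IRAP/syntaxin 6 storage endosomes, which these images would miss. Losing IRAP is enough to hasten phagosome maturation and weaken cross-presentation, so my fraction could be inflated by an unknown amount.

I will first co-stain both markers with Sec22b, adding GM130 and a LAMP1 control. From matched, unsaturated stacks of ten or more planes, I will plot each cell's mean intensities against its remaining Sec22b. Comparing syntaxin 6 intensity per area outside and inside the Golgi will tell me whether it has merely moved.

If both markers hold steady, this worry largely goes away. If they decline with Sec22b, I can report only the hairpin's combined effect. I would then request phagosome maturation and phagosomal calnexin measurements, ideally including IRAP-knockout cells.

I cannot simply subtract an IRAP share, since its causal role here is unproven. The endosome evidence comes from one unrescued hairpin, so I also want shRNA-resistant Sec22b to restore endosomes and presentation.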